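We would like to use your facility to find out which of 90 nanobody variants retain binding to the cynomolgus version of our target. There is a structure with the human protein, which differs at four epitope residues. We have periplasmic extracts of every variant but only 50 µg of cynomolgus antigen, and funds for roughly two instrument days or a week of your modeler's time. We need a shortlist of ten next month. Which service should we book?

Book the instrument days for an off-rate screen by biolayer interferometry (BLI). It works with periplasmic extracts, and 50 µg is enough if the antigen goes on the sensor. Modeling could flag which of the four differences matter, but would not reliably rank 90 variants.

Lightly biotinylate about 20 µg of the cynomolgus antigen and load streptavidin sensors at 2 to 5 µg/mL. Eight 200 µL loading wells take only 3 to 8 µg and can be reused. If the antigen has an Fc tag, capture it through that instead. Avoid His capture if your nanobodies are also His-tagged.

On day one, check antigen activity and regeneration with a known binder, trying short pulses of 10 mM glycine at pH 2. Then run the extracts, diluted about fivefold in buffer with BSA and Tween, allowing three minutes for association and five to ten for dissociation. Run the human protein too, and include the parent, an extract without nanobody, and unloaded sensors. Rank by off-rate, which does not depend on the unknown nanobody concentrations. A variant that binds only the human protein has lost cross-reactivity, while one that binds neither may simply be poorly expressed.

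Schedule day two a week or two later, so you can purify the best 15 to 20 and measure a concentration series against both species. Choose the ten with the best cynomolgus affinity that also fall within your acceptable gap from human, commonly three- to fivefold, keeping some sequence diversity.

If the antigen does not survive regeneration, use fresh sensors with the same loading wells. SPR is the better choice if the BLI signals are too small or the off-rates too slow to separate. If instrument time looks tight, first remove nonbinders by ELISA in your own lab, which takes about 5 µg per plate.

When you book, send us the antigen's size, tags and buffer, since Tris would need removing before amine biotinylation.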